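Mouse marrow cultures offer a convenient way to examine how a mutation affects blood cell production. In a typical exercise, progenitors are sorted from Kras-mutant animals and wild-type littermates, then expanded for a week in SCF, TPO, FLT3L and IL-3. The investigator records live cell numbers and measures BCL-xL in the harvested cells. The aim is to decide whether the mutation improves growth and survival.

A quick verdict would credit the gene with an effect that may depend on the medium. Human iPSC-derived progenitors carrying heterozygous KRAS(G13C) illustrate the danger. They cycle and survive better than wild type in SCF plus FLT3L, but produce fewer cells when IL-3 is supplied. Mutant RAS may compensate for weak stimulation and cause stress under IL-3, although this is unproven. Findings vary among laboratories, and the direction must be tested afresh in mouse cells or with another allele.

To do so, seed equal numbers of each genotype in three media: SCF plus FLT3L, the same with IL-3, and the complete cocktail. After seven days, add counting beads and calculate cells = viable events × beads added / bead events. Divide mutant by wild-type yield in each medium, and repeat with independent animals. A ratio that crosses below one on adding IL-3 indicates reversal.

Measure division with EdU and death with Annexin V/7-AAD, leaving dying cells in the gate. BCL-xL cannot replace these assays, because a losing population can leave survivors that express it strongly.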